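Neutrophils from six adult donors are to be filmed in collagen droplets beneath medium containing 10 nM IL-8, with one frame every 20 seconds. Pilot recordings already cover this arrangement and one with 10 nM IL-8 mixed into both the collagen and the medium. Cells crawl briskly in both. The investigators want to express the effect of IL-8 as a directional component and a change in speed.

Judge direction against IL-8-free and reversed droplets, and reserve the equal-concentration droplets for speed. The reason follows from what contributes to outward velocity, v = mean change in distance from the center divided by frame interval.

Let b be background drift and C be chemotaxis. Then v(test) = b + C and v(no IL-8) = b. Equal loading gives v(equal) = b + e, where e may itself be chemotaxis, because collagen could adsorb IL-8 and leave more free outside.

It follows that v(test) − v(equal) = C − e. For illustration, e = 0.5 µm/min would erase half of a 1 µm/min response.

Instead, calculate C = v(test) − v(no IL-8) for each donor over one common window, check that b is near zero, and give a confidence interval. Putting IL-8 in the gel alone should make v negative, though not necessarily equally large. Chemokinesis is speed(equal) − speed(no IL-8).

Support for the drift is limited and its cause is unproven, so report your measured v(equal) without applying a fixed correction.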